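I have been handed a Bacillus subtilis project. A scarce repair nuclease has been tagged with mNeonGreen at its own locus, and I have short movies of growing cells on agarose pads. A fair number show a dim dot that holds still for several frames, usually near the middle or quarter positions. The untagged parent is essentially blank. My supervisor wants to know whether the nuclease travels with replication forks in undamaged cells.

My first job is another strain. The blank parent only rules out autofluorescence and noise. Free fluorescent protein at low copy can itself give apparently fixed dots in around 30% of cells, which could be my entire signal. Reports are mixed and the cause is unclear, so I must measure this in Bacillus on our microscope.

I will delete the nuclease coding sequence from the fusion, leaving mNeonGreen under the same transcription and translation signals, and compare brightness and growth. Any other promoter I test will need its own control.

Can the positions help? I doubt it. Chance predicts a share equal to the combined length of my middle and quarter windows divided by nucleoid length, and generous windows cover most of the nucleoid.

Next I need to know what I can see. I will image tagged replisome subunits of known stoichiometry and find the lowest copy number that beats background. Three copies may be visible when one is not.

I also need non-replicating cells. I will wash stationary cultures, hold them in salts, confirm that they are not growing, and check that the replisome markers fall to background. I will avoid temperature-sensitive mutants, since heat alone can reduce foci.

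Across independent experiments, I will score stable and transient dots separately. With f as the fraction of fusion cells having stable dots and b as the fluorophore-only fraction, (f − b)/(1 − b) roughly estimates the specific fraction, assuming the two sources are independent. A gap of a few points could be replicate scatter.

I will claim replication-associated binding only if growing fusion cells exceed both controls. An excess that survives without replication might be nonspecific DNA binding or slow diffusion. With no excess, I will write "not detected at our calibrated limit", leaving fewer copies, brief visits and a minority of forks possible.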